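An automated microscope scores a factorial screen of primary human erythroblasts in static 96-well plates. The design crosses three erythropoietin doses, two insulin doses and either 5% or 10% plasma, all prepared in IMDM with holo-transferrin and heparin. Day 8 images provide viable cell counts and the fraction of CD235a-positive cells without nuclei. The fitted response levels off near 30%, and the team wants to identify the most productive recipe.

Start with what a well produces. If S erythroblasts give N viable cells, excluding extruded nuclei, and a fraction f are enucleated, yield is Y = N × f ÷ S.

Both N and f depend on the supplements and the basal medium. Because every well contains IMDM, the screen estimates only the best response within IMDM. A restriction imposed by that base would appear as a plateau. Even at 10% plasma, about nine-tenths of the liquid is a base whose nutrients and salts differ from blood's.

The base must therefore become a factor. Divide cells from at least three donors between IMDM and human plasma-like medium (HPLM), each containing 2% human serum, 3 U/mL erythropoietin and 500 µg/mL holo-transferrin. Seed equally, refresh on days 3 and 6, and image on day 8. Since S cancels:

Y(HPLM) ÷ Y(IMDM) = [N(HPLM) ÷ N(IMDM)] × [f(HPLM) ÷ f(IMDM)].

Expect the count ratio to exceed one and the enucleation ratio to be around two, so yield may double or better. Independent confirmation is lacking and the responsible components are unknown, so let your paired ratios decide.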